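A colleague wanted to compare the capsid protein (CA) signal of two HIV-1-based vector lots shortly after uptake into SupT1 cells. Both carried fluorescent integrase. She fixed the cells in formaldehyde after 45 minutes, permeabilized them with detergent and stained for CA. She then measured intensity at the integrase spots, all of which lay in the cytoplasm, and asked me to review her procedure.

Ordinary detergent staining underreports CA once capsids are inside the nucleus and coated with the host protein CPSF6. In SupT1 cells, exposing those takes both live-cell PF74 treatment and methanol after fixation, although either suffices in HeLa-derived cells. Her particles, however, are all cytoplasmic, so they need no unmasking. PF74 would only risk disturbing the capsids. Her procedure is sound. She should keep selecting spots by integrase, divide their mean CA intensities by the average for identically stained particles on glass, and compare the lots.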